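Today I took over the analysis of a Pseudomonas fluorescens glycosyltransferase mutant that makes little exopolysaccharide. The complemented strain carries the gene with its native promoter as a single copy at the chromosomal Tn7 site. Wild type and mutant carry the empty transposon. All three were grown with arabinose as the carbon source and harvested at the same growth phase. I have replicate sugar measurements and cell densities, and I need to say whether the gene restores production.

Could too much enzyme hide a rescue? That can happen with multicopy pBAD18, where leakage may suffice and induction can suppress polysaccharide. There I would read uninduced cultures first and induce the construct in wild type too. But this is one copy under its own promoter, and the arabinose is simply food, so the ordinary comparison applies. I will divide sugar by cell density and calculate 100 × (complemented − mutant)/(wild type − mutant). If the replicates consistently approach 100%, I will report that the gene restores production.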